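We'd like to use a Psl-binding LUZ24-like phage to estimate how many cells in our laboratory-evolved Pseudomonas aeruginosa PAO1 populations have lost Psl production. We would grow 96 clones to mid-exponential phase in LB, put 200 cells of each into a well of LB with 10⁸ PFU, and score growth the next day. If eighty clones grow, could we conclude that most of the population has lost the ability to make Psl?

One might fear that spontaneous mutants would take over the wells, but with 200 cells apiece, at a few mutants per 100,000, under one well in a hundred should start with one. My concern is that you are inferring what a cell can make from what it displays in one environment. A capable cell that is currently producing little of a receptor can survive just as a mutant does.

For PAO1, exponential growth in LB can leave surface Psl at roughly a tenth of its level in minimal medium, and that is probably why these phages may barely dent such cultures. Clones with intact genes could thus score as Psl-negative. Your estimate would be too high, and you might describe an evolutionary loss that never occurred.

The phage can only sort mutants from normal cells in conditions where it clears the ancestor. Acetate minimal medium can provide those when LB doesn't, although not all labs agree, so test both. Use MOPS with 20 mM acetate, calcium and iron, and follow the ancestor from 10⁵ CFU/mL for 24 hours, with and without phage at an MOI of 1. Preculture, score and retest the clones in whichever medium clears, allowing 36–48 hours in minimal medium. Include ancestor and phage-free wells, and confirm apparent losses by sequencing and by measuring adsorption to cells grown the same way.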